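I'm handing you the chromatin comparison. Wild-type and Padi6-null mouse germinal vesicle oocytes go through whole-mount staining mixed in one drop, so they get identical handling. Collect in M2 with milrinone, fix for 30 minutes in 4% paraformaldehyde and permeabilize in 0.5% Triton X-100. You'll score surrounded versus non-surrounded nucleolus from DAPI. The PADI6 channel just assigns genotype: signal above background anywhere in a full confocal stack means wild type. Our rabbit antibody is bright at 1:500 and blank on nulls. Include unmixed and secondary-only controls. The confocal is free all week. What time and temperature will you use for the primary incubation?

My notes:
Before picking a time, I should think about what this antibody has to get through. PADI6 is extremely abundant in oocytes and packed into cytoplasmic lattices, in a cell roughly 75 micrometres across. Antibody at 1:500 could be captured near the surface faster than it diffuses inward, leaving a bright rim and a dark centre. That would worry me if I were measuring localization or amount. But any signal anywhere in the stack counts as wild type, so a rim identifies the oocyte perfectly well. The zona lets IgG through, and the staining is already known to be bright.

Could sharing a drop make a null look positive? Some PADI6 might escape from wild types in Triton, but they will have had thirty minutes of crosslinking first, and traces in solution are unlikely to label a neighbour after washing. The antibody is blank on nulls, and the unmixed controls would reveal any added background from mixing. The secondary-only group covers sticky zonae.

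The nulls also lack normal lattices, so their cytoplasm may extract differently despite identical handling. My score, though, is whether fixed chromatin forms a ring around the nucleolus. DAPI is small and reaches the nucleus regardless of how far the antibody gets, and I see no good reason for cytoplasmic extraction to create or erase that ring. Milrinone holds both genotypes in arrest through cAMP, and any oocyte that escaped would be recognizable from the loss of its germinal vesicle.

So nothing here calls for a longer, warmer or more concentrated incubation, and the open confocal schedule is no reason to spend days chasing uniform staining that I won't use. I'm confident the ordinary conditions will separate the genotypes cleanly. I'll reply that the primary goes on overnight, about sixteen hours, at 4 °C and 1:500, with the controls as specified. Secondary and DAPI will follow the next morning, and I can start collecting full stacks that afternoon.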